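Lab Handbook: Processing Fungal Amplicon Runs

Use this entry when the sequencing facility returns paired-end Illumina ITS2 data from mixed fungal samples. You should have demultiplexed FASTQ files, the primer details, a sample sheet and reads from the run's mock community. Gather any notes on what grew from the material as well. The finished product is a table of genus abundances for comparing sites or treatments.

Step 2 matters most. Some taxa produce reads that turn unreliable halfway along, and DADA2 alone can discard nearly all of them, even when they dominate a sample.

1. **Strip primers and read-through, then plot forward and reverse quality per sample.** A cliff or growing spread in a few libraries may reflect the fungi they contain. Clean plots do not clear rare taxa.

2. **Run Trimmomatic PE with SLIDINGWINDOW:5:20 on everything before filtering, and keep the paired outputs.** Each read is cut once a five-base window averages under Q20, which saves its sound portion. A looser maxEE is no substitute, as bad tails also block merging.

3. **Call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50.** No single truncation length suits ITS2, so all later tools must accept variable lengths.

4. **Learn errors from these reads, then denoise and merge.** The error model must describe the reads actually used.

5. **Record retention at each stage against raw counts.** Follow up unusually heavy losses, which may represent a whole genus.

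6. **Rerun with step 2 omitted.** For every genus in every sample, record both counts and log2(trimmed proportion / untrimmed proportion). Counts help because one genus returning shrinks the others' shares. List genera found only after trimming apart, as their ratio is undefined.

7. **Confirm that long amplicons survive.** A 400-base amplicon needs mates totaling at least 412 bases at the default overlap. If such variants go missing, try milder trimming, concatenation or forward reads only.

8. **Compare with the mock and your growth notes.** The mock should include the taxa you expect. If it was pooled by DNA mass, allow for differences in genome size and ITS copy number. Do this on every run, because support for the procedure comes from few fungi, the collapse is unexplained, and other window settings might work better.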